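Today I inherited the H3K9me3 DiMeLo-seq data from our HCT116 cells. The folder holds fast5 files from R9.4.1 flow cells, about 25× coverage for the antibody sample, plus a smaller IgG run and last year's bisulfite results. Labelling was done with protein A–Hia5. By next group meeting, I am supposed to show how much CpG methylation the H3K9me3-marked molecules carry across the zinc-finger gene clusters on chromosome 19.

My first thought is Megalodon all-context, since one job would return both marks. But I am selecting molecules precisely because they are rich in 6mA, and that is where its CpG calling breaks down. Methylated adenines alter the current at adjacent CpGs. I cannot simply apply an offset, as I don't even know which way the errors would run.

So the CpGs go to Nanopolish, whose hidden Markov model copes with 6mA despite knowing nothing about it. I need Guppy high-accuracy basecalls, a minimap2 alignment, `nanopolish index` and `nanopolish call-methylation`. I'll take log-likelihood ratios from 1.5 upward as methylated and from −1.5 downward as unmethylated, dropping the middle.

To find marked molecules, I'll run nanoHiMe on 50-bp windows, try a cutoff of 32 and adjust it against IgG. Then I can join the tables on read name and position.

This caller preference has not been widely tested, so the bisulfite data will be useful. I'll check signed differences and correlations inside and outside H3K9me3 domains, since pooling everything could bury a local failure.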